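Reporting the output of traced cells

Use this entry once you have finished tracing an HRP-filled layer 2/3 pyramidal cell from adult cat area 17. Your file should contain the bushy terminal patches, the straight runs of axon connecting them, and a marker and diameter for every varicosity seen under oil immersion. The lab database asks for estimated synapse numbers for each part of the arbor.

1. Tally patches and connecting runs separately. Nearly all patch varicosities are synaptic, but roughly half of those on runs hold mitochondria without vesicles, so counting one synapse per marker inflates the runs.

2. **Multiply the run tally by 0.55 and the patch tally by 1.** This step matters most. Include unmyelinated runs, because the shortfall is not known to be limited to myelinated ones. Exempt verified synaptic boutons, which need no discount.

3. Report run estimates at 0.4 and 0.7 too. The default rests on little material, and even this range may be too narrow.

4. Log your size cutoff, because including smaller varicosities probably changes the fraction.

5. Calibrate when possible, and always for a different species, age, cell type or label. Preselect varicosities of all counted sizes from both compartments in several cells, then follow each through serial electron micrographs. Divide those with vesicles and a postsynaptic density by all examined, comparing cells before pooling.

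6. Leave synaptic weights alone, since fewer synapses need not mean weaker ones.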